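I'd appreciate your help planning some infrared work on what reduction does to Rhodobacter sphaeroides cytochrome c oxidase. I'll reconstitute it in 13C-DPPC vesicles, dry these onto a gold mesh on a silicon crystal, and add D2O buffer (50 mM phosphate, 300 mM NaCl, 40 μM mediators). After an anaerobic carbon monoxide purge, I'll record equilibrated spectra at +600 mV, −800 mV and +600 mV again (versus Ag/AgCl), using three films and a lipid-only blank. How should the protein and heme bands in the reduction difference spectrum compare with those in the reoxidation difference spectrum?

Carbon monoxide does more than report on the active site, since it binds reduced heme a3 and shifts some nearby heme and protein bands. Your reduction spectrum will therefore be reduced CO-bound minus oxidized. To spoil the comparison, though, CO would have to remain bound after reoxidation. Your +600 mV is about +810 mV versus the hydrogen electrode, well above the potentials of even the CO-stabilized site, and ferric a3 does not bind CO. Its contribution should reverse with everything else.

The buffer and drying could leave one-way changes. D2O gradually exchanges amide protons, moving intensity from about 1550 to 1450 cm⁻¹, and the dried lipid film swells on rewetting. Both can rival small redox bands early on, but they slow greatly with equilibration, which successive +600 mV spectra will show. Chloride binding or a resting form of the oxidized site may also make the first cycle slightly different, affecting a few features. The 13C label simply moves the lipid ester band away from the protein's carboxylic acid region.

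The electrode could also react at your extremes. Chloride promotes gold dissolution, but substantial etching needs a higher potential, and deuterium evolution on gold at −800 mV should be slow enough for 50 mM phosphate to buffer. Phosphate changes appear mainly below 1200 cm⁻¹, the silicon is passivated by its oxide, and 40 μM mediators should contribute little, as your blank can confirm.

Expect the two difference spectra to be near mirror images when each is referenced to the preceding state, with protein and heme bands at the same positions, of nearly equal size and opposite sign. The a3–CO band near 1963 cm⁻¹ should likewise appear and disappear. Their sum should be almost flat, apart from slight amide or baseline drift.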